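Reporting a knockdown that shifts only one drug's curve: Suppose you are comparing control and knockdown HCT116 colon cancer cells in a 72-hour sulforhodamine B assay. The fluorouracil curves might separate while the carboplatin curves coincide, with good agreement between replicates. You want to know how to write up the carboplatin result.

Coinciding curves arise when two lines respond alike, or when the assay ends before they diverge. The latter happens in miR-200c-inhibited OVCAR-3 cells, where carboplatin resistance goes from undetectable at 72 hours to above tenfold at 120. It has not been established in HCT116, but is cheap to allow for, and a fluorouracil shift cannot vouch for carboplatin's timing.

Repeat with parallel 72-hour and 120-hour exposures, keeping untreated wells growing. Report a late gap as altered sensitivity if it survives correction for growth. If both pairs of curves coincide, write "no detectable difference through 120 hours."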